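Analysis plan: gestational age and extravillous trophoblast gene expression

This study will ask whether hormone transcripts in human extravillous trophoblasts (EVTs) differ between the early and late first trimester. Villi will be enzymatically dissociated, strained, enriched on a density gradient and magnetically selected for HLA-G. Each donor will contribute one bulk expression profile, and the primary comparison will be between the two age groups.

Eluate composition will be assessed before any group comparison. Selection can recover syncytiotrophoblast fragments alongside EVTs, so unequal carryover could pass for an effect of age on hormone expression.

For each donor, about 600 objects in a Hoechst-stained aliquot will be classified as single cells, clumps or syncytial fragments (about 25–80 µm, with 5–15 nuclei). When no fragments are seen among n objects, the approximate 95% upper limit will be reported as 3/n, here 0.5%. Very abundant syncytial transcripts will still be interpreted cautiously.

Any fragments will trigger a qPCR comparison of CGB between whole eluate and small mononucleated cells picked by pipette under a microscope. High HLA-G and MMP2 will confirm the picked cells as EVTs. CSH1 and PSG expression will not be grounds for exclusion, because both can occur in EVTs.

If carryover alters the readout, both groups will undergo the same size separation. Picking has not been established for bulk quantities, so where fragments are too numerous, a roughly 20 µm strainer will be tried. It will be adopted only if recounts show adequate fragment removal and acceptable EVT loss.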